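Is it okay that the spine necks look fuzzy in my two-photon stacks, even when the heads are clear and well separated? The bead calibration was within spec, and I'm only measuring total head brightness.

Yes, that's normal. Spine necks are typically 100 to 200 nm wide, well below two-photon lateral resolution of roughly 400 to 500 nm, and they hold little fluorophore, so they look faint and fuzzy even on a well-aligned microscope.

Total head brightness doesn't require a resolved neck. Keep the heads unsaturated and fully within the stack, subtract local background, and normalize to the nearby shaft, drawing your regions the same way each time. With clear, separated heads, you're fine to carry on.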